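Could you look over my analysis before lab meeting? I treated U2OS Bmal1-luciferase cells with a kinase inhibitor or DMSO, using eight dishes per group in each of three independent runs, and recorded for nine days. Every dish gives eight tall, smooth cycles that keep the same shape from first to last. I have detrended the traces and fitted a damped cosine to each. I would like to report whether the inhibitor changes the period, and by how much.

The standard analysis compares fitted periods between groups, and its weakness is that it trusts a single estimator. That matters when a recording holds only a few shallow cycles of changing shape. Peaks, troughs and crossings can then move differently enough to give significant effects of opposite sign, so each must be compared separately with the fit.

Your dishes give eight tall cycles of constant shape. All those landmarks therefore advance together, and even a one-hour error in the last peak would alter the mean of seven intervals by under ten minutes. Go ahead with your cosine fits.

Look over the residuals as you normally would, and take one period per dish. Calculate the inhibitor mean minus the DMSO mean, then test it by shuffling treatment labels 10,000 times within each run. Report the difference in hours with a confidence interval that accounts for the runs, and show the three runs individually. You can take the sign of a clear difference at face value.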